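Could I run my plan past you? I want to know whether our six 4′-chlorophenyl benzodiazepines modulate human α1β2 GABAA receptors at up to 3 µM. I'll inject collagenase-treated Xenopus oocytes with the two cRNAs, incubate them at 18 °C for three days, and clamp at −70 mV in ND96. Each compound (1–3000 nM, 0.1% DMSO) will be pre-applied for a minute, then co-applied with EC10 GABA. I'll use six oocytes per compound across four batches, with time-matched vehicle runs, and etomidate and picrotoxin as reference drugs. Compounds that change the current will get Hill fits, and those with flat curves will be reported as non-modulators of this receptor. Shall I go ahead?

Your receptor has no γ2 subunit, so it lacks the classical high-affinity benzodiazepine site at the α/γ interface. That would make flat curves misleading if you were drawing conclusions about GABAA receptors generally. But you are asking about α1β2 specifically, and benzodiazepines can act at other sites, including transmembrane ones. Some such effects need tens of micromolar and would be missed, but they fall outside your stated 3 µM limit.

Could too little compound reach the receptors? Lipophilic drugs partition into tubing and yolk, but an oocyte is roughly a microlitre, whereas ordinary perfusion supplies millilitres per minute, so the cell should not deplete the bath. Tubing losses are more likely to shift the bottom of a curve than to erase an effect at the top. Even with a modest assumed association rate of 100,000 per molar per second, binding at 3 µM would settle within roughly ten seconds, well inside your pre-application. Precipitation is also unlikely at that concentration for typical benzodiazepines.

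The response window looks adequate. EC10 GABA leaves up to about tenfold room for potentiation. If maximal currents are roughly one to a few microamps, your test responses will be around a hundred nanoamps or more against a few nanoamps of noise, so inhibition should be visible too. That matters because 4′-chloro substitution can favour negative modulation. Etomidate and picrotoxin both work without γ2 and will demonstrate sensitivity in each direction.

Binary receptors are sensitive to trace zinc, but a constant background would affect control and test responses alike. Any β2 homomers should contribute little GABA-evoked current, and your time-matched vehicle runs cover drift and DMSO effects.

I would go ahead as planned, and I am quite confident that the design answers your question. With working reference drugs, there is little risk in reading a flat curve as no detectable modulation of α1β2 at up to 3 µM under these conditions.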